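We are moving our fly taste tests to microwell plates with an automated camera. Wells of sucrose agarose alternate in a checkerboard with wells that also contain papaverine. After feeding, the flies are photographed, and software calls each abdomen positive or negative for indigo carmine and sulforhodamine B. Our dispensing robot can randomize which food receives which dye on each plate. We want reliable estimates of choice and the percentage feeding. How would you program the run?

Randomize well positions, but lock the dyes: papaverine always gets 0.5 mg/mL sulforhodamine B, and plain sucrose always gets 0.25 mg/mL indigo carmine. A camera depends on visible color just as a human scorer does, and papaverine can gradually diminish the blue. With blue papaverine wells, the software could miss real meals, returning excessive avoidance and too low a feeding percentage. Randomizing dyes would only dilute that bias. Include drug-free checkerboards to measure dye preference, and export both (red only − blue only)/dye-positive flies and the percentage positive for any dye.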